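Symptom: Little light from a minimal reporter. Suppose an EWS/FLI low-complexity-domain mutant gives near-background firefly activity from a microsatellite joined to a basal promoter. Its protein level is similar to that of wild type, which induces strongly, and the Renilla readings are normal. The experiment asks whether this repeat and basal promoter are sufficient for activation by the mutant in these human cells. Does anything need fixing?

A mutant can be almost silent on an isolated repeat yet reach wild-type output on the native promoter, while functioning only partly in sarcoma cells. Both reporters are therefore needed when the question is whether a mutant is inactive. Your question is whether the repeat is sufficient, and this construct measures that directly. Nothing needs fixing. Calculate firefly/Renilla relative to empty vector across replicates, and show wild type beside the mutant. Conclude that the repeat with a basal promoter supports little or no activation by this mutant under these conditions.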